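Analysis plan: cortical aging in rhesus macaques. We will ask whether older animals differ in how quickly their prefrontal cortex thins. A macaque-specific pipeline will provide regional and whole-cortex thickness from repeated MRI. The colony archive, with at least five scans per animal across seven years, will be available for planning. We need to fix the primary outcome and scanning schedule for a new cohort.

We will use prefrontal thickness as the primary outcome and set the study's length from its calculated reliability. In healthy older humans processed with longitudinal FreeSurfer, averaging the whole cortex makes change little more reliable than in a typical region, whereas longer follow-up helps greatly. We will therefore credit averaging with a benefit only if macaque data show one.

For each archived measure, we will express thickness as a percentage of the animal's mean and fit a line against years. Error variance E will be the pooled residual sum of squares divided by total scans minus two per animal. Each animal's T will be the summed squared deviations of its scan times from their mean. True slope variance S will be the variance of slopes, adjusted for age, sex and scanner, minus average E/T.

We will bootstrap animals and rank whole-cortex thickness among regions on S/E, adding it as a secondary outcome if it stays near the top. Assuming linear change and independent errors, we will adopt the shortest schedule for which prefrontal reliability, S/(S + E/T), reaches 0.8.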